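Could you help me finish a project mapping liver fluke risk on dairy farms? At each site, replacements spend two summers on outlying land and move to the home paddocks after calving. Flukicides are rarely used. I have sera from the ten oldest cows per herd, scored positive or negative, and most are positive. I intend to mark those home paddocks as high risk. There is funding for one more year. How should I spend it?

Trace each cohort's grazing and treatment back to its first summer, including dry periods, before marking any paddock. Untreated heifer infections can apparently keep many cows seropositive for years, because a few surviving flukes sustain antibodies. Your positives could all originate on the outlying land.

Before turnout, bleed second-season heifers, first-lactation cows and the oldest cows. Request S/P%, calculated as 100 × corrected sample optical density ÷ corrected positive-control optical density, and add coproantigen tests or egg counts for the cows.

Plot the results by age. Modest, falling antibody levels with scarce eggs suggest leftover infection. High levels into old age, with strong coproantigen results and several shedders, suggest reinfection. This distinction rests on few herds and has no validated threshold.

Spend the remaining money checking it in seronegative cows on the home paddocks. Bleed them again at housing and collect faeces in winter or spring. Mark a paddock as transmitting if they seroconvert with other exposures excluded. If they remain negative, record low risk for that season and direct control at infected replacements.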